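Lidocaine-evoked peptide release from mouse nerves is meant to test two ion channels. At 10 mM it does, but at 30 mM a channel-independent mechanism drives release even in knockouts, so the channels seem unnecessary.

I also read that plant mutants with impaired cell-to-cell RNA movement can still show RNA-induced bleaching around veins, probably because sap and less affected channels carry the signal. Both assays accept a detour as though nothing were broken.

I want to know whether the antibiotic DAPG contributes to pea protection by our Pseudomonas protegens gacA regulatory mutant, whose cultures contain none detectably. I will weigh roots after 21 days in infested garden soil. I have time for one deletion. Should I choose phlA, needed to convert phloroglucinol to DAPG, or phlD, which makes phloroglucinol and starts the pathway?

Either way, I break one step and measure only the end result, so any way around the break will hide its importance. Root weight is my peptide release or bleaching, and my detour would be phloroglucinol from the surroundings. I could wrongly write off DAPG. Unlike the pharmacologists, I have no dose to lower, but I can cut below where the two supplies join.

So I will delete phlA, in frame, in the gacA background. Unchanged protection without phlD would settle nothing, since gacA cells can still finish DAPG from supplied precursor. I will compare parent and mutant in soil, then run HPLC on agar cultures with and without 50 µg/mL phloroglucinol. Feeding should restore DAPG only in the parent. Reduced protection would implicate DAPG, though tracing its precursor to an outside source would need the phlD comparison later.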